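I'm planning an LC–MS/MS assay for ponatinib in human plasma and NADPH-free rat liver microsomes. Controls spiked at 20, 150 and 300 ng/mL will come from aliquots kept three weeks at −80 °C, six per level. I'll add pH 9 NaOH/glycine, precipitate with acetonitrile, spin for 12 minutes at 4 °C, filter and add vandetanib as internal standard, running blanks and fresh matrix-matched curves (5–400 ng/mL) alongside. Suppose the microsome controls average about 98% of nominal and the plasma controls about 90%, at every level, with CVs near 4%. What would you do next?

I want to work out where a tenth of the plasma ponatinib could have gone. With six replicates and a 4% CV, each mean is good to roughly 2%, so the gap is more than replicate scatter, although all the controls share any error in their curve.

The drug is first spiked, then stored, and it could degrade or stick to the tube. Microsomes without NADPH support essentially no P450 oxidation, whereas plasma has hydrolases, but these should do very little at −80 °C. Any loss would more plausibly occur during spiking and thawing. Still, comparing stored controls with fresh curves tests this whole history directly. Even if the entire shortfall were degradation, it would be 10% against the usual 15% limit, and it doesn't worsen at the low level, as saturable adsorption would.

Next come the buffer, precipitation, spin and filter. Drug left in the pellet or membrane escapes correction by vandetanib, which is added afterwards. But the matrix-matched calibrators lose the same fraction, and they experience similar ion suppression at the source. Poorer extraction from plasma therefore wouldn't by itself produce 90%, unless stored and fresh plasma behaved differently.

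That leaves preparation. A small difference in spiking solution or volume between the stored controls and the fresh curve would give just this constant percentage offset. I can't separate that from modest storage loss with these numbers, so I wouldn't declare ponatinib unstable in plasma.

I would accept both matrices as meeting the criteria for three weeks at −80 °C and continue validation with the method unchanged, applying no correction factor. In the next batch I'd include freshly spiked plasma controls from the same stock and plasma lot: about 100% would point to storage or the original spiking, and about 90% to a calibration offset. I'd then complete the usual bench-top, freeze–thaw and autosampler checks, and test longer storage if study samples will need it.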